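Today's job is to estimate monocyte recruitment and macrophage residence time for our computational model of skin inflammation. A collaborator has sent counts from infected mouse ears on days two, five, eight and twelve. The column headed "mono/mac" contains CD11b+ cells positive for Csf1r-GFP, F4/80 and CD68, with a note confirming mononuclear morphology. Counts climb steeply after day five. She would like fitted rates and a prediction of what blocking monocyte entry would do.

Before fitting, I need to know whether that column follows one population. Its criteria can also admit Ly6G+ cells whose origin is probably not monocytic. Such cells can be scarce initially and become the majority after a week, so I cannot assume that the late climb represents monocytes. My fit could turn their arrival into prolonged monocyte recruitment or survival, distorting the blockade prediction. A constant correction would fail because the mixture changes.

I will ask for Ly6G (1A8) and Ly6C staining at every time point, on CD11b+ singlets with CD19+, CD90+ and NK1.1+ events removed. For each day, I will calculate:

Maximum monocyte/macrophage count = CD11b+ count × (1 − Ly6G+ fraction).

That is a ceiling, since eosinophils and dendritic cells may remain. I will then fit the marker-positive Ly6G− cells separately from the Ly6G+ cells, ideally with CX3CR1 reporter data supporting the split.

The evidence for this timing is narrow, so I need her own measurements. Until they arrive, I can describe total myeloid accumulation, but I cannot give monocyte-specific rates.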